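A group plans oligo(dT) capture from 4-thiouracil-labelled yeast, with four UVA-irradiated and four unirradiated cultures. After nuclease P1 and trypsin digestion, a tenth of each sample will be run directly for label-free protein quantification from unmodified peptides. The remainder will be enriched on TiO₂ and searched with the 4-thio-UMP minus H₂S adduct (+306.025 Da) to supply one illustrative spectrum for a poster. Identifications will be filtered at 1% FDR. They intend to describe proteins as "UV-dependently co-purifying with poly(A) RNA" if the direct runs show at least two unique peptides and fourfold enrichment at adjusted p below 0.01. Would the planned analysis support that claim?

Thiouracil can disturb RNA processing and stress yeast, but both sets of cultures receive it, so labelling alone cannot explain a difference between them. UVA does more than join labelled RNA to protein: it can oxidise residues, damage RNA and help retain the partners of directly bound proteins. Peptide damage and poorer RNA capture would mostly lower recovery from irradiated samples, costing some hits. Indirect retention would undermine a claim of direct RNA binding, but it falls within UV-dependent co-purification.

Oligo(dT) beads also collect sticky proteins and some ribosomal RNA. The unirradiated samples measure ordinary bead background, while proteins crosslinked to accompanying RNA really are co-purifying in a UV-dependent way. The wording does not say that each one touches a polyadenylated transcript. Nuclease P1 and trypsin contribute their own peptides, but these are identifiable and common to both groups. Crosslinks remove some peptides from the unmodified pool and can block nearby cleavage, yet most of each protein remains available for quantification.

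TiO₂ enriches phosphopeptides as well as nucleotide-bearing peptides, and the +306.025 Da shift has the same composition as ordinary UMP minus water. That mass alone therefore cannot establish that a crosslink arose through thiouracil. However, the quantified tenth is removed before enrichment, so neither TiO₂ selectivity nor adduct assignment can affect the protein list. The enriched fraction only has to furnish an illustration, and no conclusion about binding sites depends on it.

Four cultures per condition provide an estimate of biological variation, and two unique peptides, fourfold enrichment and an adjusted p below 0.01 make a demanding filter on top of the identification FDR. Using only a tenth of the material may miss scarce proteins, but the group is not claiming a complete inventory. The analysis supports the statement as worded, and they can proceed as planned.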